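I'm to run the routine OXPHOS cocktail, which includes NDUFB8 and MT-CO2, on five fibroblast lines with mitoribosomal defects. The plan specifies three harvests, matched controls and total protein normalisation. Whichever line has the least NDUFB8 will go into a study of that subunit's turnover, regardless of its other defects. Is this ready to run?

Uneven loading is the obvious worry, but the normalisation handles it. I pause longer over having just one band per complex, because a surviving component can make broken machinery look sound. In cells like these, normal MT-CO2 can conceal complex IV deficiency and make a combined defect seem confined to complex I.

That may well happen on my membrane. To mislead me, though, it would have to enter the decision, and no state of complex IV changes which NDUFB8 band is weakest.

I'll run the plan as written, average the normalised NDUFB8 signal over the three harvests, and hand over the lowest line.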